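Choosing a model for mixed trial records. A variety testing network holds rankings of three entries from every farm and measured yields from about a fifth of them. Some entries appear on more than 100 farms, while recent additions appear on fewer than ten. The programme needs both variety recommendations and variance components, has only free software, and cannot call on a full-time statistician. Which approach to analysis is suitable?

I would use two linked analyses in R, which is free: a Plackett-Luce model for all the rankings and a linear mixed model for the measured yields.

Base recommendations on the PlackettLuce package, reporting each entry's probability of beating a standard check, with an interval. Keep the default pseudo-rankings, or add a normal prior for stronger shrinkage, so that a few lucky results do not put a newcomer on top. Check that shared entries connect all seasons, and treat anything on fewer than ten farms as provisional.

For variance components, fit the yields in lme4 with variety and farm as random effects, adding environment and variety by environment where replication allows. Random variety effects pull poorly tested entries towards the mean. With one plot per entry per farm, variety by farm interaction cannot be separated from error. Plot the two sets of variety estimates against each other, since disagreement may reveal qualities farmers value besides yield.

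A joint Bayesian Thurstonian model in Stan is better if many entries lack yields or the measured farms are unrepresentative. It uses both kinds of record together, but needs specialist help to set up and check.

Either way, a few days of consultancy to build a reusable script is money well spent. Next season, give the recent entries more farms and priority for weighing.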